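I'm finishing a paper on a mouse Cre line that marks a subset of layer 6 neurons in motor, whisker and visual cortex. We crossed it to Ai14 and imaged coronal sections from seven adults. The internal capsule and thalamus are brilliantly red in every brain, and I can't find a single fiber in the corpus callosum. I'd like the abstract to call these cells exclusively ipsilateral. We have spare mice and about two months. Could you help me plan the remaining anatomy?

Spend that time testing "exclusively ipsilateral." Ai14 can display a dense thalamic pathway yet miss scattered callosal axons entirely, and all seven brains share that weakness. With both hemispheres red, you also cannot recognize incoming branches.

1. Inject AAV2-CAG-Flex-ArchT-GFP, a strong, membrane-bound, Cre-dependent label, into one hemisphere of your reporter mice. Start with 200 nL and allow three to four weeks. This is the step that matters most.
2. Cover motor, whisker and visual cortex in separate animals. Include large injections and record their spread, since a small negative injection says little.
3. Image serial sections through the callosum and the opposite cortex, beginning at the mirror position. You may find branches there without catching the crossing.
4. Confirm that green cell bodies are also red and lie only in layer 6 of the injected side.

If nothing crosses, report the areas and injection sizes tested, ideally with single-axon reconstructions as support. Until then, write: "No callosal axons were detected with Ai14, which does not exclude a contralateral projection."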